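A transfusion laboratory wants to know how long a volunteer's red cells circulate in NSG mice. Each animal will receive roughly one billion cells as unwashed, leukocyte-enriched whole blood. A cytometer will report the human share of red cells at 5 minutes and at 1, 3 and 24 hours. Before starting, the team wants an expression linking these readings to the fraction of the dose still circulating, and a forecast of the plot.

Let S(t) be the fraction of the dose temporarily sequestered and D(t) the fraction destroyed. The circulating fraction is C(t) = 1 − S(t) − D(t).

Dividing by the first reading gives N(t) = C(t)/C(5 min), which equals C(t) only if nothing has left by 5 minutes. Sequestration begins sooner, so the denominator is already depressed and the dip never appears on the plot.

N(t) exceeds one whenever the fall in S since baseline outweighs the growth in D. Suppose C went from 0.4 to 0.6: the plot would read 150%. With this product, forecast a rise over 2–4 hours, with few cells left at 24 hours.

To obtain C itself, mix about 20 µl of washed fluorescent mouse red cells into the dose and measure the human-to-tracer ratio before injection. Both populations enter the same blood volume, which cancels:

C(t) = ratio in blood ÷ injected ratio.

The return of cells is inferred from limited evidence, so confirm that the tracer holds steady, and locate the trough by sampling frequently from 1 minute.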